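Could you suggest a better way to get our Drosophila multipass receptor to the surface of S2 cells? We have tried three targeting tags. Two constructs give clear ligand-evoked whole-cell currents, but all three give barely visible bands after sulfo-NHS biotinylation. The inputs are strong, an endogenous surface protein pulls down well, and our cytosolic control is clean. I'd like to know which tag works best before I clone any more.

Compare your existing constructs by confocal colocalization with a plasma membrane marker. The currents show that receptor reaches the surface, where the reagent may be missing it for lack of reactive lysines. Your controls test other proteins and cannot reveal that. Check a model of your exact construct, discounting extracellular lysines that are buried, membrane-adjacent or salt-bridged, although a model can only suggest the cause.

Fuse mCherry to each C terminus and coexpress EGFP-CAAX. Include surface-targeted and ER-retained versions, and let their spread set your sample size. Select cells with clear edges while blinded, holding acquisition and threshold rules constant.

For each cell, sum EGFP intensity in pixels above threshold in both channels, then divide by total above-threshold EGFP intensity. Compare these Manders coefficients across independent transfections, calling differences within replicate variation ties.

Overlap cannot prove insertion, so confirm the best tags on blots of isolated plasma membrane, normalized to Na/K-ATPase. Run the retained version and an ER marker to assess contamination. If both assays favor a tag, keep it despite its faint biotin band.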